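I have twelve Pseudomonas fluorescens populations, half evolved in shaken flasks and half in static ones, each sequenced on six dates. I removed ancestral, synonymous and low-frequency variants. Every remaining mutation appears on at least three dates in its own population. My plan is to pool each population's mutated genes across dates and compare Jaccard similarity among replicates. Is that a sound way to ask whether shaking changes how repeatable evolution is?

Best answer: Yes, go ahead. Pooling across dates causes trouble when the lists include mutations detected only once. These can slip past a frequency cutoff and add genes unique to one population, so the treatment with more of them looks less repeatable. In that case you would run the comparison with and without them. But all your mutations appear on at least three dates in their own population, so requiring two detections would leave every gene set unchanged.

For each pair of replicates, divide the number of genes mutated in both by the number mutated in either. Average these values within each treatment and subtract one mean from the other. To test that difference, shuffle the shaken and static labels among whole populations, keeping six in each group, and recalculate it each time. A t-test on pairwise values is unsuitable because pairs that share a population are not independent.

Report the size of the difference with its P value. Remember that shared genes do not by themselves prove selection, since hitchhikers and mapping errors can also recur.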